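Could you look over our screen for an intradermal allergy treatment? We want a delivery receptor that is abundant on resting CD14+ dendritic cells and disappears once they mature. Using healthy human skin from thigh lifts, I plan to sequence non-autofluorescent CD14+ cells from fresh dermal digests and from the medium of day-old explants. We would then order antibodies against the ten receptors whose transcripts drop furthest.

Add CD1c to your panel and sequence only CD14+CD1c+ cells from each source. Your present digest gate includes CD1c− macrophages, which rarely leave explants, so their receptors could top your ranking without ever being downregulated. You would be aiming the treatment at the wrong cell. Keep dim CD1c positives, judged against each source's fluorescence-minus-one control. Also sequence the digest's CD14+CD1c− fraction, and question any hit that mainly belongs to it. Not every group finds this division, so before ordering antibodies, digest some used explants and confirm that the CD1c− cells stayed behind.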